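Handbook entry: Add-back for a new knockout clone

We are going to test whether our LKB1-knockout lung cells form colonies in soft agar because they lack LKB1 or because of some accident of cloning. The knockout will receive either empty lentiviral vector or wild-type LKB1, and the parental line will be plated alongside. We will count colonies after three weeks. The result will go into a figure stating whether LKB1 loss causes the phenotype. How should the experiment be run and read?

The only LKB1 being added back is wild type, and the claim concerns loss of the whole protein. Rescue experiments can mislead when the partly active K78I mutant is treated as dead and used to argue that a function needs no kinase activity. This figure involves neither that mutant nor that argument, so the ordinary add-back answers the question.

1. Transduce the knockout with each vector in parallel and select both alike, so that handling cannot explain a difference.
2. Run the usual LKB1 blot on both lines and the parental cells, to document that the protein is absent from the control and restored in the add-back.
3. Plate equal numbers of viable cells, since seeding density affects colony formation.
4. Count colonies with coded labels and a fixed size cutoff, and repeat with independent transductions, so that the result does not rest on one batch.
5. Compare the add-back with empty vector, using the parental line as the reference. If wild type brings colony formation back toward the parental level, conclude that LKB1 loss causes the phenotype.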